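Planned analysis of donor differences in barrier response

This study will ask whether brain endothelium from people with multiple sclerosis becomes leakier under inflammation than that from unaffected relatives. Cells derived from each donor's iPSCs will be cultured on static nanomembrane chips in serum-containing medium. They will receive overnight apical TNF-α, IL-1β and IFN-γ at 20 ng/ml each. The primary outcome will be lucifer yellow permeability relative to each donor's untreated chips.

Dose selection will precede the donor comparison, since extensive cell loss in both groups could conceal a difference. In one serum-free line, activation and some leak appear at 10 pg/ml each, most barriers fail at 25, and cells are lost at 50 to 100. Other lines and serum may shift these values. Each line will therefore receive 0, 1, 10, 25, 50 and 100 pg/ml and the proposed dose in our medium. We will examine coverage, then permeability, and report unassayable chips. Donors will be compared at a shared dose that produces leak without cell loss, provisionally 25 pg/ml.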